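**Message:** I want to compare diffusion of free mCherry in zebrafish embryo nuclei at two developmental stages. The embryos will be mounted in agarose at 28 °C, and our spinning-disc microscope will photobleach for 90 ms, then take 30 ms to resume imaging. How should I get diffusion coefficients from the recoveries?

**Reply:** You will be marking molecules while they move. Any marking that takes time falls hardest on those that stay put, so a scarce, slow class can have an outsized influence afterwards.

If one stage has a few percent of slow mCherry, a one-component fit could give it a lower coefficient although its fast molecules are just as mobile. That would look like a developmental change throughout the nucleoplasm. Results on such pools conflict in cultured cells, and in embryos this is simply a possibility to test.

Build the 90 ms bleach and 30 ms pause into a diffusion simulation bounded by the nucleus, tuning the bleaching rate to match your first image. Try one component at each stage, including the tail. If averaged residuals show a consistent early departure, add a slow pool, and keep it only if the departure disappears. Then compare fast coefficients and slow fractions separately.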